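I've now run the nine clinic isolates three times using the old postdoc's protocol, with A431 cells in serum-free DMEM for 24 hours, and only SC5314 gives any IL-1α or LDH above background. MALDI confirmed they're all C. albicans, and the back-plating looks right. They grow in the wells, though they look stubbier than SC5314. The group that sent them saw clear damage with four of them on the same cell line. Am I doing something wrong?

Your technique is probably fine. The likeliest cause is the DMEM. Many clinical isolates stay stubby in it without serum, so they lack the hyphae needed to deliver candidalysin, which would explain both readouts. SC5314 is unusually aggressive and filaments anyway, hiding the problem.

Switch to serum-free, phenol red-free RPMI-1640 for overnight starvation, infection and the yeast suspension. Start from washed yeast grown overnight in YPD at 30°C. An MOI of 0.01 for 24 hours is usually enough, though expect most isolates to cause under a third of SC5314's damage.

Ask the senders for their exact medium, serum, preculture, dose and timing, plus their SC5314 values. Next most likely is that your dose or endpoint only catches fast strains, followed by differences in A431 stock or confluence.

To confirm, I'd take two of their damaging isolates plus SC5314 and compare DMEM with RPMI at MOIs of 0.01, 0.1 and 1, reading at 24 and 48 hours. Include uninfected and full-lysis controls for each medium and time, because starvation raises background. Leave out serum, which contains LDH and makes hyphae clump. Photograph at four to six hours, before overgrowth hides hyphal length, and again at 24.

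If longer hyphae and damage return together, it's the medium. If only more inoculum or time helps, the isolates are simply weaker. If nothing works, try their exact protocol, then get their A431 cells and fresh isolate stocks. Keep your three runs as a result for DMEM, but don't call the isolates harmless from them.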